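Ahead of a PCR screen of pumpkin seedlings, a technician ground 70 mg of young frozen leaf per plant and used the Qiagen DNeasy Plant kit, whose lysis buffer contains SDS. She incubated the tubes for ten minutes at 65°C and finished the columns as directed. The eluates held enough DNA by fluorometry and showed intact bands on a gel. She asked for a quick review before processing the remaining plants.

She should carry on as planned. Heated lysis can lower recovery when young eudicot crop leaves go through the CTAB-based Norgen kit, possibly because it releases substances that impair column binding. Pumpkin leaves might bring that concern to mind, but her buffer is based on SDS. With that chemistry, dropping the heat has no established benefit and might lose DNA. She should keep the ten minutes at 65°C, measure each eluate by fluorometry, and dilute it to the concentration her PCR requires.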